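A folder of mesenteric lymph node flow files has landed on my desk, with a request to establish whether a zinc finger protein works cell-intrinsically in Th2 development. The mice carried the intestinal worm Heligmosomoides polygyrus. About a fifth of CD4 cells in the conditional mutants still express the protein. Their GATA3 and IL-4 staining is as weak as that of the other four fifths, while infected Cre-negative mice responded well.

Why would cells with the protein fail? Perhaps too few neighbors make IL-4 to sustain differentiation. I cannot prove that from these files, but it means the matching stains leave an intrinsic role possible.

The job needs chimeras made from half mutant and half wild-type marrow, bringing competent cells to about 60%. I will wait eight weeks, infect, separate donors by CD45 allele, and compare Th2 frequencies pairwise. Wild-type cells must respond strongly, or I must raise their share. Only mutant failure beside that restored response will let me write "intrinsic."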